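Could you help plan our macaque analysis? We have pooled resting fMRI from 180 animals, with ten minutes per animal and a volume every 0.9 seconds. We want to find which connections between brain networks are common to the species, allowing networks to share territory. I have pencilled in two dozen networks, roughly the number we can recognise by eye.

Treat two dozen as your baseline, and also run stochastic PROFUMO at 100 and 150 modes. In large human cohorts, that increase makes connectivity sparser and much more alike between individuals, even with brief scans. A broad network probably contains several signals, and giving them a single time course produces false connections. Bigger fits preserve the network while adding overlapping modes for its parts. This is not established for macaques or samples your size, so test it.

1. Smooth modestly and evenly across cortex and subcortex, and skip subject-level SVD reduction.
2. Count real, non-empty modes in the group and each animal before comparing anything. Classic PROFUMO can leave only about 40, and the stochastic version alone may not rescue the rest.
3. Flag animal-to-group map correlations under 0.1 as possible noise and over 0.99 as possible copies of the prior.
4. Calculate partial correlations with Tikhonov regularisation, initially 0.01, apply atanh, and correlate upper triangles between animals.
5. Trust an improvement only if it persists in time courses regressed without the group prior and split halves still identify each animal.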